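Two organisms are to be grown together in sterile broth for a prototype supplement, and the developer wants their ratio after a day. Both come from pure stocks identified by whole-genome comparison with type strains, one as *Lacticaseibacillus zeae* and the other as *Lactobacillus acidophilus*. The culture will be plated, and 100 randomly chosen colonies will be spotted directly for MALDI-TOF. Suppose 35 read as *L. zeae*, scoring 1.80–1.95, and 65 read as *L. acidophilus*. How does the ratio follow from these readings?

Begin with what produces a name. A colony yields a protein spectrum, and the software returns the closest library entry. The number of *L. zeae* calls is therefore the number of real *L. zeae* colonies given that name, plus the number of other colonies given it by mistake.

The second term matters in supplements containing *L. rhamnosus*. Spotted directly on a Microflex LT with the stock Biotyper 3.1.66 library, some isolates of that species are named *L. zeae* at 1.700–1.999. Whatever drives that error, it requires an *L. rhamnosus* colony on the plate.

This broth receives only two organisms, both identified from their genomes, and neither is *L. rhamnosus*. Its contribution is therefore zero. The instrument has only to separate a known *L. zeae* from a member of another genus, so the calls can be counted as they stand.

Each species' estimated share of colony-forming units is its number of calls divided by the colonies examined, giving 35/100 and 65/100. Report *L. zeae* and *L. acidophilus* in a ratio of 35:65, or roughly 1:2.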